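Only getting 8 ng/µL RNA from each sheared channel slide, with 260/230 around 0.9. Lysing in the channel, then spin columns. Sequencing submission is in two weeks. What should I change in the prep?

Add extra washes and elute in a smaller volume. A 260/230 of 0.9 in RNA this dilute usually reflects trace guanidine, which rarely harms library preparation. Your existing samples may already be usable: 8 ng/µL in 30 µL is 240 ng, enough for many mRNA kits. NanoDrop is unreliable at this level, so check by Qubit and TapeStation, aiming for a RIN of 8 or above, and ask the facility for its minimum input.

If yield really is low, suspect lysate left in the channel, then cells lost under flow. Looking at the slide before and after lysis will help separate the two. Rinse with PBS, drain completely, and push 350 µL of lysis buffer with reducing agent back and forth between two syringes. Recover everything with a push of air and vortex for a minute. If cells are sparse, pool two slides onto one column as a single replicate.

Use a micro column with on-column DNase. Do three ethanol-based washes, rolling the column to rinse its walls, then spin dry for five minutes in a fresh tube. Elute in 14 µL and pass the eluate through again.

Try this on two spare slides this week, then prepare all compared samples identically. If you still fall short, request a low-input library kit, since another cleanup will cost you RNA.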